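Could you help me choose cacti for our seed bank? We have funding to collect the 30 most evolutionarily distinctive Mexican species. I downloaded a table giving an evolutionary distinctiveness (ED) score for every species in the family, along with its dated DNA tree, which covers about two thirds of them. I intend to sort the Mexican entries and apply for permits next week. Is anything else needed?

Hold the permits, because a third of those scores must have been imputed for cacti outside the tree. Tree-derived scores can survive incomplete sampling well, but genus or family means tend to run about 40% high, and sharing relatives' ED runs a third to a half low. Hybrids can average out yet still inflate a particular clade. Flag the imputed entries and look up the method.

Next, fix the topology of the best-sampled dated cactus tree, constrain missing species to their genera, and sample complete trees, for example with PASTIS and MrBayes. On each, calculate ED = Σ(L/n), dividing every root-to-tip branch length by its number of descendant species. Rank by the median, and only then select Mexican species. Record how often each reaches your top 30.

Findings vary between labs, so check the bias in cacti by calculating median log(old/new) separately for imputed and tree-derived entries.

If you cannot recalculate, rank the tree-derived scores, judge the other cacti on independent divergence dates, and mark those lacking evidence as unresolved.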